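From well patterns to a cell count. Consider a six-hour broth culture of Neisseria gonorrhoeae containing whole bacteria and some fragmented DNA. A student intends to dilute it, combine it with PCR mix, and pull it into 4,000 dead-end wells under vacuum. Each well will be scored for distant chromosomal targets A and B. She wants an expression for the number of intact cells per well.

The bacteria would touch PCR reagents while still unconfined. Let c, a and b be the mean cells, A fragments and B fragments per well. Poisson loading gives negative fractions qA = exp(−c−a), qB = exp(−c−b) and, for both targets, q0 = exp(−c−a−b). Hence c = ln[q0/(qA × qB)].

This measures linkage at partitioning. Reagents can lyse gonococci beforehand, shifting signal from c into a and b by an amount that needs measuring, even with quick handling. Therefore, partly fill the wells with cells in medium, then add concentrated mix, then oil. Subsequent lysis leaves c unchanged.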